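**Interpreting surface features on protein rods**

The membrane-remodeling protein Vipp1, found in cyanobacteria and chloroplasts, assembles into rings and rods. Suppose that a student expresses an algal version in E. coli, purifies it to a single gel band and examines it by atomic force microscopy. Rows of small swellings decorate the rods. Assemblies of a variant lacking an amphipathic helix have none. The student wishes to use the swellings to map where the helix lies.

Two explanations predict these images. The swellings may be protein, or they may be host lipid that the helix collected. Cargo adopts the periodicity of its binding sites and is lost when they are deleted. It can apparently persist through detergent lysis, concentrated salt and successive affinity columns without spoiling a gel. Because the evidence for such clusters is largely microscopic, each construct requires chemical analysis.

Extract every preparation, alongside a buffer blank, with chloroform and methanol. Examine the extracts for bacterial phospholipids and residual detergent by thin-layer chromatography or mass spectrometry. Quantify phosphorus in the washed organic layer, using standards for the detection limit and a lipid spike for recovery, and express the result as phospholipid per subunit.

Where lipid is found, wash immobilized protein with CHAPS, dialyze, and verify that the lipid has gone and the rods still form. Loss of the swellings, followed by their return when lipid is supplied, strongly indicates cargo. Protein is favored when sensitive assays are negative and each swelling has a constant, domain-sized volume, about 1.2 nm³ per kDa after allowing for tip broadening.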